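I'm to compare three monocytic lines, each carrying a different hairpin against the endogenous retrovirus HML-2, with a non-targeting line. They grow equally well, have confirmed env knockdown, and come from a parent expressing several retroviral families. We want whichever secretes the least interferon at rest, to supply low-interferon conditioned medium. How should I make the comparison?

This is a targeted intervention with a downstream readout, so effects on neighbouring contributors could be hiding in the difference. Catalase, used to remove honey's peroxide, can also blunt another antibacterial ingredient and inflate peroxide's apparent share. Likewise, these hairpins might lower other retroviral families, possibly through signaling feedback, and I'd be wrong to credit HML-2 with the whole fall in interferon.

But that mistake requires me to be assigning credit, and I'm only choosing a source of medium. The lowest secretor wins whether one family fell or six.

I'll seed equal numbers in three independent experiments, collect medium at the same interval, measure interferon by ELISA, and take the lowest line. No other families need assaying.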